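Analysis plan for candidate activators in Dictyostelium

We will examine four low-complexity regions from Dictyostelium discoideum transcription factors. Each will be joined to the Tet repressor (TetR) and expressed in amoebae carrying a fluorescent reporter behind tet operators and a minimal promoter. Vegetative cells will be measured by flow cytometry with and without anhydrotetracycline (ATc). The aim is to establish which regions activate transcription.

Rationale. Repression by ATc will not by itself qualify a region, because the drug releases TetR and its partner together. In Plasmodium berghei blood stages, TetR without an activation domain can give about as much signal as a fusion that ATc shuts off. That finding does not establish what TetR does in our amoebae, so we will assume neither activity nor silence and measure it alongside the fusions.

Lines. The essential addition is one line expressing TetR alone. It and the four fusions will be integrated as single copies at one locus, with identical driving promoters and reporters, and cloned by limiting dilution. Wild-type cells will define background, a reporter without operators will measure promoter leak, and a constitutive reporter will confirm detection.

Measurement. We will grow all lines in parallel, with and without ATc, using one dose and a treatment long enough for existing reporter to clear. We will collect 10,000 events per sample, apply the same single-cell gate and record mean fluorescence. There will be three independent experiments, and each experiment will count as one replicate.

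Baseline. We will first compare TetR alone with wild type under both conditions. If it sits at wild-type background, the conventional reading holds, and repressible signal above background indicates an active region. If it is brighter, its untreated signal is the level each fusion must beat.

Primary comparison. For each region, we will subtract the untreated TetR-only mean from the untreated fusion mean within each experiment and test those differences, adjusting for four comparisons. Repression by ATc will be reported separately as a measure of switching.

Classification. A region whose fusion only matches TetR alone will be listed as unproven, because low protein abundance could conceal an active domain. We will list a region as an activator when its fusion significantly exceeds the TetR-only line.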